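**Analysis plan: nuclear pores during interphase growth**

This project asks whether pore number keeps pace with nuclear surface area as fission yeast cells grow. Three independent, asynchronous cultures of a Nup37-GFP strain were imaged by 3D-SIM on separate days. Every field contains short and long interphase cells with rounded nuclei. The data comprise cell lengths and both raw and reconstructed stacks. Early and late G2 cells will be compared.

Marker offsets confound pore counts when the compared groups carry different tagged nucleoporins. Both groups here belong to one strain and share the same images, so they will be compared directly, without an additional baseline.

Cells will be staged by length. Spots will be detected by repeatedly selecting and masking the brightest voxel, starting with a spheroid 320 nm wide and 625 nm deep and a cutoff of 25% of each nucleus's peak. Settings will be fixed after visual review.

Surface area will come from a convex hull, excluding up to 10% of spots where this improves the fraction on the hull. Late G2 counts and densities will be divided by their culture's early G2 means and summarized across cultures.

Simulated nuclei with matching blur and noise will supply the recovery fractions by which counts are divided for absolute Nup37-GFP estimates. Background-subtracted raw fluorescence per area will provide a check on density. Rising counts at steady density will be read as pore number keeping pace with growth.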